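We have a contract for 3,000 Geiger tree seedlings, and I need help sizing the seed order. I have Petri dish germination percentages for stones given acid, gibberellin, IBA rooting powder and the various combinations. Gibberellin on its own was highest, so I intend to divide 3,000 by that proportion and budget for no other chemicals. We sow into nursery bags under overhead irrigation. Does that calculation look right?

That divisor could leave you several times short. In freely draining bags, gibberellin alone may achieve little, while a combination that disappointed in dishes may come first. This is uncertain for your species, so keep acid and IBA in the budget and run a pilot. Under your usual irrigation, sow about 70 stones each with nothing, each agent separately, acid then gibberellin, and acid then gibberellin then IBA. After no less than two months, divide 3,000 by the best treatment's live seedlings per stone sown, and add a margin for sampling error and losses.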